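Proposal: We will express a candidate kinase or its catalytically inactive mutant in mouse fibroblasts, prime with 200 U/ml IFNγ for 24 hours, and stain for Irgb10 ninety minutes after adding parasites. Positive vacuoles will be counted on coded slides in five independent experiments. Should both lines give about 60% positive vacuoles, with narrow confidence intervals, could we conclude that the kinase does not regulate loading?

Review: Scorer bias is the customary objection to such counts, but coding the slides answers it.

My concern is that absence of an effect would be inferred at a single, very high level of stimulation. Outputs often level off long before their inputs do, and on that plateau even heavy losses barely register. Cells making the receptor US28, for example, can signal strongly after it has become undetectable on a blot, probably because a trace nearly saturates the pathway.

Here the plentiful component is induced Irgb10. The kinase might disable a good share and leave enough to make the same vacuoles visible. A baseline of 60% is no reassurance, because the positive fraction can plateau well short of 100%. Five experiments could thus yield a very precise false negative.

The result would show only that the positive fraction was unchanged at 200 U/ml. That dose can mask inhibition of loading, probably through target excess, and counts can miss large falls in the amount loaded. Please add a titration from 0.1 to 200 U/ml, plus unprimed cells, and compare both lines and empty vector where loading is still climbing. Include the lowest dependable dose; about 0.3 U/ml is a starting guess drawn from just one kinase. Select vacuoles without viewing the Irgb10 channel and measure their background-subtracted intensities. For each dose and experiment, calculate 1 − (mean active intensity / mean control intensity). Claim a negative only if this stays near zero throughout the responsive range.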